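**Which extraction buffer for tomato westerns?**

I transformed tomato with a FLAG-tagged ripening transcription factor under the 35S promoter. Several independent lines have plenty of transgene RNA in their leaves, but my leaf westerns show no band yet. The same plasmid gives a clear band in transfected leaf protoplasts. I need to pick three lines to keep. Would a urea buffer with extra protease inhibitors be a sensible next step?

**Best answer:** Change the organ before the buffer. A factor transcribed throughout the plant may be degraded in leaves while accumulating where it normally works. Urea and inhibitors cannot restore molecules destroyed before you picked the leaf. Your transfection is a useful antibody control, but its heavy plasmid dose may simply outpace degradation.

Look up when and where the native gene peaks, which for yours may be fruit just turning colour. Run that tissue alongside leaves from a couple of lines, with both tissues from untransformed tomato. If fruit gives a specific band, choose your three lines using fruit of equal ripeness. Keep them all until then.

Meanwhile, make leaf protoplasts from a stable line. Give half 50 µM MG132, a proteasome inhibitor, and half the equivalent DMSO. Blot samples taken at zero, two and four hours. A band confined to the treated cells points to the proteasome.

This advice rests on limited observations of one wheat protein, so let your own tissue comparison decide.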